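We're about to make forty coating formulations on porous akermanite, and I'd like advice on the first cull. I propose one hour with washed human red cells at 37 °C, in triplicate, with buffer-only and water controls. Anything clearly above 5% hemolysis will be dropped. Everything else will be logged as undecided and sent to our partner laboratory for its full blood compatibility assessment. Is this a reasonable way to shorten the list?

Yes, run it as you propose. A short incubation misleads with akermanite when a low value is used to approve a scaffold or to declare coatings alike, since extensive lysis can appear by 24 hours. Your screen only rejects. A formulation that has already ruptured too many cells in an hour has failed, and a longer wait cannot restore them.

Use the same scaffold mass, suspension volume and cell concentration throughout, with a cell-free blank for each formulation. When the hour is up, pellet the cells and centrifuge the supernatant once more. Subtract the 700 nm absorbance from the 541 nm absorbance, and then subtract the blank.

Express each result as 100 × (sample − buffer control)/(water control − buffer control), and record the contact time beside it. Keep borderline formulations in the undecided group, as your rule already provides.

This stage needs no additional incubation. Drop the formulations whose triplicates lie clearly above 5%, and send the remainder to your partner.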